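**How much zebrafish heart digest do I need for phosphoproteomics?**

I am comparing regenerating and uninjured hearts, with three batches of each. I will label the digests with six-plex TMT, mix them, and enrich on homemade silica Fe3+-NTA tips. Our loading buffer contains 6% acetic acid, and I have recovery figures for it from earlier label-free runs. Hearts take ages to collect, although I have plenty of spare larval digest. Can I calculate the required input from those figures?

**Accepted answer**

Phosphopeptides bearing TMT tend to slip through Fe3+-NTA under loading conditions that hold untagged ones, even though the tag leaves the phosphate intact. Your 6% acetic acid can be too stringent, so the old figures probably overstate what you will get back. **Load in 0.5% acetic acid and base your budget on labeled material.**

1. Label some spare digest, desalt it and divide it equally. Run one half with your current loading buffer and the other as follows.
2. Bring 250 µL of glacial acetic acid to 50 mL with water. Leave out acetonitrile, and confirm that the pH is close to 3.0.
3. Use this solution to equilibrate a charged tip and dissolve the peptides, then load.
4. Rinse with 1% trifluoroacetic acid in 80% acetonitrile, followed by 0.5% acetic acid. Save the flow-through and rinses from each half.
5. Elute in 200 mM ammonium dihydrogen phosphate and desalt.
6. Dry and desalt the saved fractions, then enrich them again using the mild buffer, keeping the halves separate.
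7. Compare the first eluates for phosphopeptide counts, specificity and precursor areas of shared peptides.
8. Calculate E/(E+F) for each peptide, where E is its area in the first eluate and F its area in the second. This is optimistic, since it misses whatever binds neither time. For an absolute value, compare TMT-labeled standards spiked before and after enrichment.
9. Set your input to usual input × unlabeled recovery ÷ labeled recovery. If labeled recovery were half your old figure, you would need twice the digest.

A clean eluate cannot replace this check, because purity says nothing about yield. Neither can tidy reporter ratios, since mixed channels disappear together.

The recipe rests on human cell digests, and 0.5% is not a proven optimum, so let your pilot decide. TiO2 suffers similar losses, but this buffer should not be carried over to it.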